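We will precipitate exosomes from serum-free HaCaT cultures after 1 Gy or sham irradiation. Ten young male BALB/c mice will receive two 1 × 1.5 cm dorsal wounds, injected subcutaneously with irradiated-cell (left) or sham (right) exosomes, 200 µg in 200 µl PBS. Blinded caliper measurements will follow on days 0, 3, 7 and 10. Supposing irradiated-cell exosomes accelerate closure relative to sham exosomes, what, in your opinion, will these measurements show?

Both treatments share one mouse, so exosomes could in principle reach the opposite wound. However, a 200 µl subcutaneous injection forms a local depot roughly a centimetre across, and vesicles diffuse poorly through tissue. Those entering lymph or blood are greatly diluted and largely cleared. Each wound should therefore receive overwhelmingly its own preparation, and slight crossover would only narrow the difference a little. Pairing also removes much of the variation between animals.

The measurements should show matching areas on day 0, followed by smaller left wounds in most mice on days 3 and 7. The gap may narrow by day 10 as both sides approach closure.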